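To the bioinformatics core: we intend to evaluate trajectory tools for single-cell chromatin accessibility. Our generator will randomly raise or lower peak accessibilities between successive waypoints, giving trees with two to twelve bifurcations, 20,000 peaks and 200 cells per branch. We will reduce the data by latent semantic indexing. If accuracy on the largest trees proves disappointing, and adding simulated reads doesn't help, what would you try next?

We would start with the way the test cases are assembled. Each step is defined relative to the previous one, with no rule about the overall shape. Such constructions can double back while their labels still describe a cleanly spreading structure. Better measurement cannot separate things that were generated on top of one another.

For you, that would mean branches far apart on the tree having similar accessibility profiles. Tools that joined them would be unfairly dismissed as unable to handle many lineages.

This is a known problem for expression data from Splatter's paths mode, where short-circuits build up with bifurcations and damage methods very unevenly. We don't know that your generator shares it, so check before changing tools. Colour the embedding by true branch, and measure what fraction of nearest-neighbour edges connect branches lacking a common branchpoint. Treat this as an unvalidated guide, and compute it on both the normalized peaks and the reduced data.

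Overlap in both would implicate the simulation. Overlap only after reduction would implicate the embedding, so try retaining more components. If the simulation is at fault, confine the main comparison to well-separated levels and list the rest apart. Then repeat it with a generator built on a different principle, using the same checks and 200 cells per branch.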